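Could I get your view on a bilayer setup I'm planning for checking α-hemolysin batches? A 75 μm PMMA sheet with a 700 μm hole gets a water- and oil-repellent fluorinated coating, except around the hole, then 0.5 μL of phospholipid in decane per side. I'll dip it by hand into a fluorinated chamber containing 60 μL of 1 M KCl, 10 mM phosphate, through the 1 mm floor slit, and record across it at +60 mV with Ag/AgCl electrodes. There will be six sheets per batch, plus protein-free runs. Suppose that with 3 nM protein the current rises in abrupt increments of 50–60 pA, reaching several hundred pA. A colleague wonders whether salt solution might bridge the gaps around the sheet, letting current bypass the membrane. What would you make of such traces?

I'm comparing this with the classical painted bilayer, which sits in a hydrophobic partition clamped between two baths. That arrangement relies on an oil-wettable rim to hold the annulus and on there being no water path around the partition. Your uncoated PMMA rim supplies the first. For the second, you replace the clamp with water-repellent surfaces, so your colleague's question is reasonable. Still, concentrated KCl has a high surface tension and wets fluorinated surfaces poorly, so it should stay out of narrow gaps.

What would a bridge look like if one formed? The solution conducts at roughly 10 S/m, so a film just 1 μm thick, 1 mm wide and 1 mm long would conduct about 10 μS. At 60 mV that gives roughly 600 nA, about a thousand times your entire signal, and would probably saturate the amplifier. A much thinner leak could add an offset or drift, but to imitate your traces it would have to grow repeatedly by the same tiny amount, and only when protein was present. I find that very unlikely.

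I also wonder whether a decane film across 700 μm might stay thick or develop defects. A thick film wouldn't support these channels, and lipid defects generally give irregular flickers or rupture. Your increments correspond to 0.8–1.0 nS, just what I'd expect for single α-hemolysin pores in 1 M KCl.

I would read the traces as successive insertions of functional pores into a well-sealed bilayer, with 300 pA representing about five or six pores. A near-zero starting current and step-free runs without protein would settle the bypass question. The batch would pass as pore-forming, although insertion rate is only a rough guide to potency because bilayer area varies between sheets.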